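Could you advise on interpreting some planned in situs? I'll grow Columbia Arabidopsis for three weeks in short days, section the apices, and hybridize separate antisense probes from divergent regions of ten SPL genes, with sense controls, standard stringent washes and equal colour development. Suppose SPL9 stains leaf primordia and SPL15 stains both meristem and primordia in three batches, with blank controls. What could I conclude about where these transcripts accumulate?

A cell in a Columbia apex after three weeks of short days is still part of a vegetative shoot, making leaves. At harvest it experiences wounding and a brief wait before fixative penetrates. With ordinary prompt fixation, that interval is minutes, far too short for a floral transition and unlikely to redraw expression domains. Its RNA is then cross-linked in place, so the cell cannot respond to the days of embedding, hybridization and washing. The sections should represent the state of interest.

The immobilized transcript next meets a probe, and the main question is whether that probe could also bind a relative. SPL9 and SPL15 are close paralogues, and the family shares the SBP domain. However, probes from divergent regions avoid the long, closely matched stretches needed to survive stringent washing. Cross-hybridization would have to supply much of the signal to change the reading, which is unlikely here. The different patterns also argue against both probes simply detecting the same transcripts.

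The probe might instead stick to the dense cytoplasm of meristem cells. Sense controls cannot exclude every sequence-specific artefact, but general stickiness should stain them too, and should make the SPL9 probe stain the meristem. Blank controls and distinct patterns repeated in three batches make this explanation poor.

The reasonable conclusion is that, in vegetative Columbia apices under these conditions, SPL9 transcripts accumulate detectably in leaf primordia, while SPL15 transcripts accumulate in both the meristem and the primordia. Their domains thus overlap in the primordia and differ in the meristem. An unstained meristem means that SPL9 is below detection there, and equal colour development does not make intensities comparable between different probes. The result locates RNA, while protein distribution could differ because miR156 also represses translation.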